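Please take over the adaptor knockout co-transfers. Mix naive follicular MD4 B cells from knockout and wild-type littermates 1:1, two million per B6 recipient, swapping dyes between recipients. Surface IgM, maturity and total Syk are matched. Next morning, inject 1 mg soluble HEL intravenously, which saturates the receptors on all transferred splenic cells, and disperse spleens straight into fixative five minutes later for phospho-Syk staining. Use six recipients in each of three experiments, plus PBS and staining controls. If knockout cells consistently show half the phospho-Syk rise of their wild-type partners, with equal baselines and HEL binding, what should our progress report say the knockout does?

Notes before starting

Before I draft a sentence about signalling, I need to be satisfied that half the phospho-Syk rise reflects how these cells respond to antigen. An adaptor could affect homing, and knockout cells lodged in a different part of the spleen might meet less HEL. That would matter with particles, immune complexes or a limiting dose. Here, a milligram of a small soluble protein saturates every transferred cell, and measured binding is equal. HEL should penetrate the follicles quickly, so unequal access is a poor explanation.

Could I be comparing different kinds of B cell? Immature or anergic cells would respond differently, as would cells with less receptor or kinase. But both populations are naive follicular MD4 cells from littermates, matched for IgM, maturity and total Syk. Equal baselines also mean the smaller rise isn't produced by subtracting a higher starting value.

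Handling offers little room for trouble either. The partners share a mouse, an injection, a fixative and a staining tube, so variation in the host or in harvest timing falls on both. Dispersing straight into fixative leaves little opportunity for signalling or dephosphorylation on the bench. Dye toxicity or spillover into the phospho channel would follow the label, and the swap would reveal that. Agreement across three experiments makes one bad cell preparation implausible.

Five minutes is a single snapshot, so it won't distinguish weaker phosphorylation from altered timing or faster phosphate removal, nor show that the adaptor touches Syk. Those are questions about how the defect arises, and the progress report can state the defect without settling them.

I'll run the transfers as specified. If the result comes out as described, I'm confident in writing that the adaptor is required cell-intrinsically for full early BCR-induced Syk phosphorylation in vivo, with its loss reducing the response by about half, relative to co-transferred wild-type cells, five minutes after soluble HEL.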